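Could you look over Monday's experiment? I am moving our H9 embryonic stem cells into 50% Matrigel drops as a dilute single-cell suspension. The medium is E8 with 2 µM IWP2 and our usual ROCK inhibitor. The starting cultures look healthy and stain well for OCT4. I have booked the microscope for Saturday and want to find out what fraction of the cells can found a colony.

Make one change before Monday: put 1% (w/v) serum albumin in the seeding medium alongside 10 µM Y-27632. E8 lacks albumin, and ROCK inhibition by itself leaves many isolated, embedded cells to die, so Saturday's fraction would come out too low. The pair should protect about as well as 10% CloneR. Remove the albumin on Tuesday and maintain IWP2 all week. Because labs differ on whether this helps, set up triplicate dishes with each additive separately, the pair, and CloneR, then compare colonies per cell seeded.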